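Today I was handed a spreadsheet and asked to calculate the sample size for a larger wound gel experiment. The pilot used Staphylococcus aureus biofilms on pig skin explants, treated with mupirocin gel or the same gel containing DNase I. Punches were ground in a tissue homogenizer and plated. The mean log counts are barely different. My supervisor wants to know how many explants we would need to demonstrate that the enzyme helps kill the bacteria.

I could put the pilot difference into a power formula, but it measures colony-forming particles. Grinding can leave staphylococci stuck together, and DNase may separate them. If it halved both the survivors and the living cells per particle, I would see no difference. More explants would only estimate that misleading zero more precisely.

I therefore need a small preliminary run that adds plain gel and enzyme-only gel, with rinses counted. Higher counts with enzyme than with plain gel would suggest dispersal. I can subtract that log difference from the log difference between the two mupirocin groups, but this assumes similar inflation in both pairs.

Above all, I need to see the ground samples under the microscope. If clumping varies, I will wash out the mupirocin and briefly digest an aliquot from every group until counts plateau and particle sizes match. I have no validation for this in skin, so I will also check that a dispersed culture tolerates it.

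Then I can calculate sample size from the variance of those counts and the smallest extra kill worth detecting.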